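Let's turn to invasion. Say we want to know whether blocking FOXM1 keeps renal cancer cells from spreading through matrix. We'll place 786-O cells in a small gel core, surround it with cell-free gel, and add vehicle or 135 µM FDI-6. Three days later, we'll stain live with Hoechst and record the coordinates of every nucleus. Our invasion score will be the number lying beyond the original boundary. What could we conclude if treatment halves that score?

A cell enters that coordinate table only if its nucleus lights up. In 786-O gels given this dose for this long, about half the cells show no Hoechst-visible nucleus. You could therefore halve the score without stopping a single cell. Nuclear fragments complicate matters further, because one cell can supply several coordinates.

So look at the cells themselves. Add calcein-AM, which fills living cell bodies, and overlay it with Hoechst and transmitted light. Focus through roughly a hundred treated cells and a hundred controls at similar depths, inside and outside the core.

If you find treated bodies with no nuclear signal while the controls stain well, try taking your coordinates from body outlines. Don't filter for roundness, or you'll discard thin, protruding cells. We can't yet assume that calcein finds every affected cell, so have someone count by hand without knowing the treatment.

Assign DNA fragments to their enclosing cells, and show the fractions with undetectable and fragmented nuclei beside any nuclear sizes. Then score invasion from the verified bodies beyond the boundary.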